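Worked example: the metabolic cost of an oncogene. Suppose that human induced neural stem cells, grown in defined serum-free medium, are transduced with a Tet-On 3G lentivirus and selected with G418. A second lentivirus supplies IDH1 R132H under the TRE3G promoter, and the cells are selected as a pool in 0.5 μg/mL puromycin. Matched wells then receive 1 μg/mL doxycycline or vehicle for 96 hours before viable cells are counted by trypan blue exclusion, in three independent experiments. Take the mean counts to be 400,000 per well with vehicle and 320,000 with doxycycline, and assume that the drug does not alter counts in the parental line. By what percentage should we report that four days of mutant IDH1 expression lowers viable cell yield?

The obvious calculation is (400,000 − 320,000) / 400,000, which gives a 20% reduction. Doxycycline does not affect parental counts, so we can attribute the drop to induction of the transgene.

That reading could be undone if the promoter leaked enough for the vehicle wells to be paying much of the metabolic cost already, in which case 20% would understate it. A lentiviral pool will contain some cells with leaky integration sites, and a little mutant enzyme can make detectable 2-hydroxyglutarate. To distort the comparison, however, basal expression would have to slow growth appreciably across the whole pool. TRE3G is built for low background, typically giving roughly a hundredth or less of the induced level, and defined serum-free medium removes the usual source of stray tetracyclines. At 1 μg/mL doxycycline, induction should be near maximal, so we are comparing trace expression with strong expression.

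The original calculation holds. We should report that four days of induced IDH1 R132H expression lowers viable cell yield by 20% relative to vehicle.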